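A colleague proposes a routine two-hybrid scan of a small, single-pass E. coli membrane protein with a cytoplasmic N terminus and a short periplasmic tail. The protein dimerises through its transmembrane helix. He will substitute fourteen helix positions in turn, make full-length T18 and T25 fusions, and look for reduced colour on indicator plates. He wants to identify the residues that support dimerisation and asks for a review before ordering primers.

The main design question is whether the anchor should stay. It is worth removing when a protein self-associates through a periplasmic domain and behaves like E. coli MreC, where some mutants keep a strong full-length signal but lose it as isolated cytoplasmic domains. In that situation, a full-length screen overlooks candidates.

Here the helix itself forms the contact, and all fourteen substitutions lie within it. Deleting it would discard both the interface and the mutations being tested. Full-length fusions are the right choice, and the work can follow the ordinary sequence.

1. Attach T18 and T25 to the N terminus, so that both fragments lie in the cytoplasm, where they can produce cyclic AMP.

2. Introduce each substitution into both plasmids and confirm them by sequencing. Favour replacements that keep the helix hydrophobic, since charged residues can interfere with insertion.

3. Co-transform BTH101 with each matched pair. Prepare the wild-type pair and empty-vector controls at the same time.

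4. Spot several independent transformants per pair on LB containing the selective antibiotics, 40 µg/mL X-gal and 100 µM IPTG. Incubate overnight at 30°C.

5. Confirm that wild type is blue and the empty vectors are pale, then score each variant against the controls on its own plate.

6. Immunoblot variants with reduced colour, because loss of protein also lowers the signal. If a replacement seems likely to affect insertion, check that the fusion is recovered with the membranes.

7. Plot the substitutions that lower the signal without lowering protein abundance on a helical wheel. Positions that cluster on one side suggest a contact face to examine further.

The proposed constructs keep the interacting segment in the membrane, where it normally pairs. I recommend that he order the primers and run the full-length scan as planned.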